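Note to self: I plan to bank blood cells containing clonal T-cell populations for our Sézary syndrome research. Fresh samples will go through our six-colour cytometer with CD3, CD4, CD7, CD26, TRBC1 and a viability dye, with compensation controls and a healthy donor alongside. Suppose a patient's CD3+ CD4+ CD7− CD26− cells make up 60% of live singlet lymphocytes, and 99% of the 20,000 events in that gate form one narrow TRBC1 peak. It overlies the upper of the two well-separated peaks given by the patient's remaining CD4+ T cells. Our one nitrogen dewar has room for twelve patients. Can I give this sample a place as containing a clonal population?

We start with what a polyclonal population would look like. Each αβ T cell uses either TRBC1 or TRBC2, so a mixture of many clones splits into substantial positive and negative fractions. Reactive CD4+ cells can lose CD7 or CD26, but they should still show that split. We have 99% in one peak, and with 20,000 events, sampling error is negligible.

Could something other than clonality make our gated cells stain differently from the remaining CD4+ cells? Sézary cells often carry less surface CD3 and receptor, which could make a dim or negative TRBC1 peak hard to interpret. Our peak, however, overlies the positive one, and receptor loss would not turn TRBC2 cells positive. Failed staining is excluded too, since the patient's other CD4+ cells resolve into two peaks in the same tube.

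Next we consider a false positive signal. Dead cells and doublets are gated out. Spillover is covered by the compensation controls, and our cells lack CD7 and CD26, so they have less signal to spill from those channels. Larger atypical cells may have more autofluorescence, but that would shift or broaden the distribution. It would hardly merge two well-separated populations into one narrow peak at exactly the positive position.

That leaves the meaning of the clone. Small T-cell clones of uncertain significance occur in people without lymphoma, and TRBC1 restriction alone does not diagnose Sézary syndrome. But ours makes up 60% of lymphocytes and has the characteristic aberrant phenotype, and our banking criterion is a clonal population. Several unrelated clones all sharing this phenotype and TRBC1, with almost no TRBC2 cells among them, is too remote a possibility to justify sequencing first.

There is very little risk of wasting one of our twelve places, so we can bank this sample as containing a clonal population.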